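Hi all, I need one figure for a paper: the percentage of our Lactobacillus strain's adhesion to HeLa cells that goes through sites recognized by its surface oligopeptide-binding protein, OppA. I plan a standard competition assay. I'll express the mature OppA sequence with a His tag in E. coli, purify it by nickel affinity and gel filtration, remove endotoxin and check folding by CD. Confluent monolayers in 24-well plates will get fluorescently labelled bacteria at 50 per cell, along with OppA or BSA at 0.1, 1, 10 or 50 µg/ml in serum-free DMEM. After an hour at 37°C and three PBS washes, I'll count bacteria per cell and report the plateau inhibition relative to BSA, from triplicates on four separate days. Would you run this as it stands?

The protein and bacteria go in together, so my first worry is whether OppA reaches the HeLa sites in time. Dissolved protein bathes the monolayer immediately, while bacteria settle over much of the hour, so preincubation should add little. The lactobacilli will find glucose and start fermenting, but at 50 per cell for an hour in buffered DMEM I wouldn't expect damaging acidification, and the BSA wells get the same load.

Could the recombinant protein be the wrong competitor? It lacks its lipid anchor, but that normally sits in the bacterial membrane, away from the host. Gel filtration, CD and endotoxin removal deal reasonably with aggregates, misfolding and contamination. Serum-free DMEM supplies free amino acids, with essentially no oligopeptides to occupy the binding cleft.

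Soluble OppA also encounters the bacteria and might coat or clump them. What would a coated bacterium do? It would carry extra copies of a protein chosen for binding HeLa cells, so it might stick better, with no clumps to alert me. Your count would then combine attachments blocked with attachments created, and neither BSA nor CD would separate them.

I can't get from the protocol to whether your OppA does this, or how strongly. It is experimental evidence, so far limited, that shows that mature OppA can reattach to lactobacilli and raise adhesion tenfold or more within your dose range. Removing the N-terminal region can abolish that binding while sparing binding to host cells, though this may vary among strains.

So I wouldn't run it as it stands. First use the His tag to measure binding to intact bacteria and HeLa cells separately by flow cytometry, against antibody-only controls. If bacterial binding is at background, your competitor is suitable. Otherwise, express the substrate-binding domain alone and confirm that it binds only the cells. Run that fragment at 0.1 to 50 µg/ml beside mature OppA and BSA, and take your percentage from the fragment's plateau, extending the range if inhibition is still climbing.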